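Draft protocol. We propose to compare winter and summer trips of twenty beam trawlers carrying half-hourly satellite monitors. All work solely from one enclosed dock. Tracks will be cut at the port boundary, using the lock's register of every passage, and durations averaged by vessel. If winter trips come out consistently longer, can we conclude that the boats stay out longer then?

Comments. A fixed entry requirement can drop real but poorly recorded cases, as when an intensity filter in mass spectrometry discards a compound's faint companion ions. With vessels, requiring an in-port position overlooks calls made while the transmitter is silent, so two trips read as one.

For that to happen, recognising a call must depend on the transmitter. Your cuts come from the lock, which records passages regardless. A consistent winter excess would therefore mean longer absences.

1. Pair each outward passage with the next inward one.
2. Cut the tracks at those times.
3. Calculate each vessel's seasonal difference, and report the mean with its confidence interval.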